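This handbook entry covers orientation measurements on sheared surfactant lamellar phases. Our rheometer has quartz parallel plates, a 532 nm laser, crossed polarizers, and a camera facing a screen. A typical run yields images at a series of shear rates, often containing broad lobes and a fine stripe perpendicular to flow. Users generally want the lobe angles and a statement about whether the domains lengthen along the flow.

1. Image the empty fixture at several lower-plate rotations, and preferably upper-plate rotations, using your run's beam position, polarizers, exposure, and gain. The apparatus can make stripes resembling aligned domains at only some angles, so taking or subtracting one blank is unreliable. How often this happens is not established.
2. If stripes appear, clean the optics or find a clear position and remeasure, because removing the source preserves more data than masking.
3. Mask persistent artifacts using widths taken from the blanks. Keep the mask constant so that images stay comparable, and treat its pixels as missing, since zeros create false dips.
4. Plot intensity against azimuth in a fixed band outside the beam stop, so that you compare the same length scales. Use q = (4π/λ)sin(θ/2) and θ = arctan(r/L), where λ is wavelength, r is radius on the screen, and L is sample-to-screen distance.
5. Report angles only if all lobes repeat, pair about 180° apart, and withstand small mask changes. Call hidden lobes unresolved, as they may exist, and record the blanks and masks in the caption.
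6. Keep stripes that are absent from all blanks, survive cleaning and reloading, and track shear reproducibly, because samples make real ones too.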